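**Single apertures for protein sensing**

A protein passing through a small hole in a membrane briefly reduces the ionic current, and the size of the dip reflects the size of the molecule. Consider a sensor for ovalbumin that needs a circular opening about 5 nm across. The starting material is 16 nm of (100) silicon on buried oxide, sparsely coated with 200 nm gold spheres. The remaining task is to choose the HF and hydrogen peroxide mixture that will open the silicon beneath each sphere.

Keep HF concentrated and peroxide near 20 mM: mix fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume. Etch for about a minute with full HF precautions, since small skin exposures can kill. An HF-rich bath gives straight pores in bulk silicon, but that condition is insufficient here. Near 0.15 M peroxide, large spheres travel sideways, cutting slits under 10 nm wide and up to micrometers long, probably because oxide blocks their descent. The evidence is qualitative, so inspect wide SEM fields and halve the peroxide if slits appear.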